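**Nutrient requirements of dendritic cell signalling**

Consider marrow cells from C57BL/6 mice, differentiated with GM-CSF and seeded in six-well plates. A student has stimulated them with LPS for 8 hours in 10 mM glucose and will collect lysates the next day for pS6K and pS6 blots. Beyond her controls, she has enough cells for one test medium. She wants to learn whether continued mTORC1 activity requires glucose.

She should wash the cells into 0–2 mM glucose with dialysed serum and no substitute sugar, then compare them with 10 mM controls about 20 hours later. Substituting galactose would mislead her: it lets these cells respire enough to keep AMPK off and mTORC1 on, although HIF1α still disappears. True glucose shortage should raise the AMPK marker pACC and lower pS6K and pS6 in viable cells. Because this pattern rests on qualitative blots in one culture system, she should confirm pACC and viability herself.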